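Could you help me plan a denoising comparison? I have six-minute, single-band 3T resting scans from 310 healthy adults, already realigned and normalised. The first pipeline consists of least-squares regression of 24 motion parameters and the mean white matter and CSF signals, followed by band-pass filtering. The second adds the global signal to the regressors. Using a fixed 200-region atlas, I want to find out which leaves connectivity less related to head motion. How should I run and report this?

Run each pipeline once and compare the results directly.

A single run falls short in scans like yours when the pipeline contains ICA-AROMA. ICA finds different components from different random starts, so cohort-level motion metrics change between reruns, and adding DiCER widens the spread. Your pipelines consist only of least-squares regression and filtering, which return the same answer from the same input. The global signal is simply an average over voxels, so including it introduces no randomness.

1. Settle your motion exclusions, and use the same participants, preprocessed images and masks for both pipelines.
2. Calculate each participant's mean framewise displacement from the realignment parameters.
3. Apply each regression model and your band-pass filter, filtering the regressors and data alike so that you do not reintroduce removed signal.
4. Extract the 200 regional time series, correlate every pair and apply the Fisher transform. This gives 19,900 edges per participant for each pipeline.
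5. For each edge, correlate connectivity with mean framewise displacement across participants. This is its QC-FC value.
6. Summarise each pipeline by its mean QC-FC and its median absolute QC-FC, since positive and negative values can cancel in the mean.
7. Calculate distance dependence as the Spearman correlation between the edges' QC-FC values and the distances between their region centres. A negative value means that motion is more positively associated with short connections than with long ones.

Values nearer zero indicate a weaker relationship with motion, or one that depends less on distance. Read the summaries together, because global signal regression can reduce overall QC-FC while strengthening its distance dependence.

Process the cohort once with the global signal and once without it, and report those three summaries side by side.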